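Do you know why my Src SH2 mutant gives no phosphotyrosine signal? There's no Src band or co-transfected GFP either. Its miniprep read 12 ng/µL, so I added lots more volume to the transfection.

Your transfection almost certainly failed, most likely because of that miniprep. With no GFP or Src, the missing phosphotyrosine tells you nothing about the mutant yet. At 12 ng/µL, the reading is unreliable on a NanoDrop, and the extra volume can dilute the transfection mix and carry in salt, ethanol or endotoxin, spoiling delivery of both plasmids.

Prepare it again from a fresh colony with fresh antibiotic, ideally as an endotoxin-free midiprep. Aim for at least 300 ng/µL and an A260/280 of 1.8 to 1.9, and sequence the whole plasmid. If the yield stays low, try a stable cloning strain at 30 °C, since leaky Src expression can be toxic to bacteria.

For one well of a six-well plate, use about 2 µg total DNA on cells at 70 to 80% confluence, keeping DNA below roughly a tenth of the complex volume. Run GFP alone, GFP with wild-type Src and GFP with the mutant, and check fluorescence at 24 hours. If even GFP alone fails, replace the reagent or cells.

Once the cells are green, lyse with 1 mM activated orthovanadate, block with BSA rather than milk, and compare phosphotyrosine relative to total Src.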